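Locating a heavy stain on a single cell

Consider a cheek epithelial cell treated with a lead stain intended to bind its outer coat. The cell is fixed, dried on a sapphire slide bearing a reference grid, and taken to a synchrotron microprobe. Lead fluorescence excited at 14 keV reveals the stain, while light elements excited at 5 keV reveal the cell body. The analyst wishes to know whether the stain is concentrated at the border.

Paired maps like these come from successive scans, so the second records whatever the first has done to the specimen. At 5 keV, even a fixed, dried cell can contract. Take the lead map first, and leave all low-energy exposure of that cell until last. Otherwise, stain on a retreating border may seem internal when laid over the older outline. The grid corrects displacement of the slide, but not contraction of the cell. This behaviour is not seen everywhere, so check your setup by outlining a spare cell twice and comparing its size.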